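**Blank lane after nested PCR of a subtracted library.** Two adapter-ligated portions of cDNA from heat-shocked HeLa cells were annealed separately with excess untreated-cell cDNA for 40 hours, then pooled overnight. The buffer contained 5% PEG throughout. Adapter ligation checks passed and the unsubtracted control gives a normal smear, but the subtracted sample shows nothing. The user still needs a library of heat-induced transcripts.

The likely cause is stalled annealing. A first incubation exceeding roughly 18 hours can leave single strands too scarce to form the two-adapter hybrids that PCR requires. Extra cycles are an unreliable rescue, and fresh driver contributes no adapters.

Repeat the long incubation, which improves enrichment, but bring PEG to 15% at pooling to raise effective strand concentrations. Add 2.5 µl of 55% stock per 10 µl, do not denature again, and allow 24 hours at 68 °C. If you cannot add PEG, cut the first incubation to about 8 hours and accept weaker enrichment.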